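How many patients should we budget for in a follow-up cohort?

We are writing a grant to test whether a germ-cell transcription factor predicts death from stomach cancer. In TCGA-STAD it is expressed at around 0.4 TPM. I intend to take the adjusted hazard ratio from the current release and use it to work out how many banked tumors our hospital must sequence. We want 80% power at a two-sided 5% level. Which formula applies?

Values for a barely expressed gene can depend heavily on how reads were processed. Two TCGA quantifications may correlate at just 0.4 or so, and the hazard ratio driving your budget can shift either way. The evidence is slim, so test your gene first.

Commit to a primary source, then take Xena's STAR and legacy RSEM values, both already logged. Restrict them to shared patients' primary tumors, check their rank correlation, and rescale each to mean 0 and SD 1. Run one Cox specification on both.

For each per-SD hazard ratio, the deaths required are approximately:

D = 7.85/[(ln HR)² × (1 − R²)]

Here R² is the share of expression variance explained by your covariates. Divide D by the fraction expected to die during follow-up to get patients.

Halving the log hazard ratio quadruples the cohort, so put both estimates, their intervals and both sample sizes in the grant. If they diverge, disclose that and power for the smallest effect worth detecting. Don't simply adopt the cheaper answer, because this comparison cannot tell you which source is more accurate.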